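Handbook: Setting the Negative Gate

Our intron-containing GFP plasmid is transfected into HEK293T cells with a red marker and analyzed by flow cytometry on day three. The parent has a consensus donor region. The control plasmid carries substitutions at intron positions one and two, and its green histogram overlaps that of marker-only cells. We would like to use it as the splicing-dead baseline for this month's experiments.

Donor mutants stay unexpectedly green when an overexpressed reporter has only one donor base changed between consensus flanks. This control has both changed, which supplies the two hits needed for darkness. Use it as planned.

1. Gate on red cells, so that failed transfection cannot pass for failed splicing.

2. Place the green threshold just above the control distribution, since it matches background.

3. Apply that threshold to every sample so that percentages are comparable. No further mutation is needed.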